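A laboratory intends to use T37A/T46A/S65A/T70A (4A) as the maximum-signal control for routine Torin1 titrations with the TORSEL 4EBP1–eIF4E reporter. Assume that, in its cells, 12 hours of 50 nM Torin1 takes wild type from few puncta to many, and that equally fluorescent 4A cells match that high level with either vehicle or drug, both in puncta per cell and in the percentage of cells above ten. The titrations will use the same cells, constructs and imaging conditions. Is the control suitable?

A maximum-signal control must reach the level of the inhibited wild-type reporter without treatment and stay there when inhibitor is added. The 4A mutant can fail this requirement. In the cytosolic reporter, it acquires additional puncta under Torin1 in 293T and U2OS cells, and the remedy is to exchange all 4EBP1 serines and threonines for alanine. Because outcomes differ among laboratories, the choice rests on a comparison made in the system at hand.

Here the stated conditions supply that comparison. Wild type responds, which shows that the drug and the reporter work. Untreated 4A reaches the treated wild-type level, so it does not understate the maximum. Treated 4A goes no higher, and matching the fluorescence excludes expression level as the reason for the agreement. This reasoning holds whatever makes 4A respond elsewhere.

Since the titrations will run under the same conditions, there is no need for a new construct. The laboratory should put 4A on each plate as its always-on control and proceed.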